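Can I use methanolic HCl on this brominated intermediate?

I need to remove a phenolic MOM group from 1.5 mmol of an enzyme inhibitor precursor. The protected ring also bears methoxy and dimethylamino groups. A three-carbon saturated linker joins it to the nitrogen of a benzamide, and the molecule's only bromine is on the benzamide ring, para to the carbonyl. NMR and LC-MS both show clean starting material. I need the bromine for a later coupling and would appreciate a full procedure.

Yes, methanolic HCl is a sensible choice.

The aryl bromides that call for a different acid have bromine directly on a very electron-rich ring, especially ortho to an amino group and para to the hydroxyl being released. Those donors are thought to help acid protonate the carbon bearing bromine. Chloride can then remove the bromine, leading to both the debrominated arene and the aryl chloride. Such compounds are better treated with HBr made from acetyl bromide in methanol.

Your bromine is on the benzamide ring, which the carbonyl makes electron-poor. The saturated linker prevents the donors on the other ring from activating it, even after the phenol is free. You can therefore use the ordinary procedure.

1. In a fume hood, dissolve your 1.5 mmol in about 10 mL of methanol and cool the solution in ice.
2. Add 5 mL of 3 M methanolic HCl. This supplies 10 equivalents, leaving plenty after the amine is protonated.
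3. Let the mixture warm to room temperature and stir. Follow it by LC-MS or by TLC of a neutralized sample, allowing anywhere from a few hours to overnight.
4. When the starting material has gone, evaporate under vacuum to obtain the hydrochloride.
5. If you want the neutral compound for the coupling, partition the residue between ethyl acetate and aqueous sodium bicarbonate, venting the carbon dioxide. Dry and concentrate the organic layer. Avoid sodium hydroxide, which can draw the phenol into the water.
6. Confirm by NMR that the two MOM singlets have disappeared. LC-MS should show an ion 44 units below that of the starting material, with its 1:1 bromine isotope pair intact.

If you keep the salt, establish its chloride content before working out the yield or the amounts for your next reaction.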